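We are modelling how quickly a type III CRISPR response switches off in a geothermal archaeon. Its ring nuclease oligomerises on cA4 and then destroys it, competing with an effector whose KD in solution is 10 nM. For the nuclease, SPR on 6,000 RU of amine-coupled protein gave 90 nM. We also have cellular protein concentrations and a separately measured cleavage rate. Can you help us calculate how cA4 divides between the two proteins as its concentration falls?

Remeasure the 90 nM first, because it could reverse which protein binds more tightly. On a packed chip, nuclease subunits can join up and cleave cA4, making product release look like unbinding. The resulting KD can be tens of times too large, and your model would count catalysis twice.

Make about six surfaces, serially halving the protein from 1 µM. Measure cA4 and an HPLC-verified, non-cleavable analogue on each, then plot KD against loading. Turnover should make only the native value decline as the surface thins. Take KD, kon and koff from its low-density plateau, using the analogue as confirmation. The effect is too little documented to justify a standard correction.

For a first estimate, each protein binds total sites × L/(KD + L), where L is free cA4. For the shutdown time course, use the new rate constants, with assembly and cleavage as separate steps.

If no plateau is measurable, treat your lowest native KD as a ceiling. Run the model across tighter values, including the analogue's, bearing in mind that its chemistry may affect affinity.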